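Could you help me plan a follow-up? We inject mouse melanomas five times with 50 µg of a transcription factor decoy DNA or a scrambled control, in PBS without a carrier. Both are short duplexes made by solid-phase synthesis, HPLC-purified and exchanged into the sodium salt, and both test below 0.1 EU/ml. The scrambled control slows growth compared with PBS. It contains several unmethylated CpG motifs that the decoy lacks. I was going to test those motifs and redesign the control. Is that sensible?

Yes, it is. The time to hesitate over a CpG explanation is when the DNA is plasmid harvested from bacteria. Such preparations can carry immunostimulants that escape the endotoxin assay, and they merit Triton X-114 extraction before anyone blames the sequence. Your duplexes were chemically synthesized, so there was no bacterial lysate for anything to co-purify from. Go straight to the motifs.

1. Order a version of the scrambled duplex with each CpG reversed to GpC on both strands. Keep its length, backbone chemistry, and purification the same, since phosphorothioate linkages, if you use them, have effects of their own.
2. Check that the changes create no new CpG at the junctions and no binding site for your transcription factor.
3. Anneal all duplexes identically, confirm duplex formation on a native gel, and run your routine concentration and endotoxin checks.
4. Apply a dose series of the original and revised controls to mouse TLR9 reporter cells. Include a known stimulatory CpG oligonucleotide and the parental cells lacking the receptor. A receptor-dependent response confined to the original control would support your idea.
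5. Randomize tumor-bearing mice to PBS, original control, revised control, or decoy. Keep your present dose and schedule, and choose group sizes from the variability you have already seen.
6. Have someone unaware of the assignments measure the tumors, and compare whole growth curves. A modest delay may never show up in survival.

If the revised control tracks PBS while the original still slows growth, attribute the difference to the motifs and adopt the revised duplex as your comparator. Repeating the comparison in TLR9-deficient mice would test the host receptor's role, should you need that claim. If both controls slow growth, examine backbone chemistry and unintended protein binding next.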